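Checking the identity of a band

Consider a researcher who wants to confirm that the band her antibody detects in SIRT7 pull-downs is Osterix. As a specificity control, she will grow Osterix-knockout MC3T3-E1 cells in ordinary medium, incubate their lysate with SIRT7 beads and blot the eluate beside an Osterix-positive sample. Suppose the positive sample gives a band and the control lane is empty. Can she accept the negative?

An empty pull-down lane deserves suspicion when the prey is present but escapes capture. This happens with wild-type MC3T3-E1 cells: immobilized SIRT7 collects little of their endogenous Osterix unless the cultures receive nicotinamide before harvest. A test of binding in those cells calls for pretreatment.

The control here comes from a knockout. Its lysate contains no Osterix, and inhibiting sirtuins cannot improve the capture of a protein that the cells do not make. The straightforward reading is therefore correct.

The control is evaluated in the customary way. Run the knockout input and eluate on the same membrane as the positive sample, confirm loading and transfer with a total-protein stain, and image all lanes at one exposure. Then inspect the position where Osterix migrates. A band in the positive sample that is missing from both knockout lanes supports the antibody's specificity under these conditions.

The researcher should record the empty lane as a true negative and proceed with her antibody.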